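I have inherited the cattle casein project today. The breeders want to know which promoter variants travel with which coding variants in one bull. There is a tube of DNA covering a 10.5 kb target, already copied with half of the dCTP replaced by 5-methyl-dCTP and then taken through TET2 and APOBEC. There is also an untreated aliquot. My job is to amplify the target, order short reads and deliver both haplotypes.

Most people would start with long-range PCR and ordinary dNTPs, reasoning that the methylated nucleotide has finished its job. But converted molecules this long can give an empty lane that way. The decision that matters most is to use 5-methyl-dCTP a second time, in the PCR itself. It pairs with G just as C does, so the C-to-T marks stay put. It might steady the AT-rich duplex, though nobody knows the mechanism.

1. I will find a long-range polymerase that reads through uracil and accepts 5-methyl-dCTP, ideally sold without premixed nucleotides. I will check that my primer sites either resist conversion or change predictably.
2. Each 50 µl reaction gets template, enzyme, 1× buffer, about 2 mM total magnesium and 0.3 µM of each primer. I will add dATP, dGTP and dTTP at 200 µM each, then **100 µM dCTP plus 100 µM 5-methyl-dCTP**.
3. A second tube gets standard dNTPs. Support for the additive is thin, and I need to see what it does with my enzyme and locus.
4. My program starts with two minutes at 94 °C. Each cycle has 15 seconds at 94 °C, 30 seconds at the primers' annealing temperature, and 12 minutes at 66 °C.
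5. I will run samples from cycles 15, 20, 25 and 30 on a gel and use the first point with enough full-length DNA. If bands are faint, I will adjust the methylated share before trying cooler extension, which I cannot count on as a substitute. Methylated product may also need stronger denaturation.
6. I will order at least 100-fold coverage per template, plus reads from the untreated aliquot to recover the original bases.
7. Finally, I will check for about 40–60% conversion, count templates by their distinct patterns, and discard molecules that switch haplotype. With around seven substitutions per molecule expected, each consensus needs ten or more templates.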